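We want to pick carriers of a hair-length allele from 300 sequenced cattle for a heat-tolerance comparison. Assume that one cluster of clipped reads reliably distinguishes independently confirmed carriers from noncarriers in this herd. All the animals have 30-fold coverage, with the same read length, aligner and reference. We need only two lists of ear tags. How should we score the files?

Missing heterozygotes through thin coverage is little concern at 30-fold. What gives me brief pause is the reliance on a pile of incomplete matches. When carriers have DNA that the reference lacks, its reads can accumulate on a repeat far from their source, so anyone treating the pile as a breakpoint may misplace the variant.

That could well be happening here, but your lists make no claim about position. Misplaced reads still come from the animal that carries the allele, and you already know that this signal identifies such animals under your pipeline. Its true address would move no ear tag between lists.

Count clipped reads at the cluster in the ordinary way, divide by local depth, and set the threshold from your confirmed animals. Then apply it to all 300.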